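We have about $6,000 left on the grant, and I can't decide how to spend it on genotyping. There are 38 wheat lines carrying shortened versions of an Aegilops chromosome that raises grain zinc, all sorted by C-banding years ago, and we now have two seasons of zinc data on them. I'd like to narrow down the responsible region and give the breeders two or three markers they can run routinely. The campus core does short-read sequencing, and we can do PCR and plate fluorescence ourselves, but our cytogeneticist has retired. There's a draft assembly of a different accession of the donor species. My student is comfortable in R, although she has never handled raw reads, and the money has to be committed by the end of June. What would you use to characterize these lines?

I'd skim sequence all 38 lines, then convert the best interval into KASP markers for your plate reader. Read depth locates breakpoints far more finely than C-banding and reveals wheat deletions that could affect zinc, without needing a cytogeneticist.

Aim for about 0.3× (5 Gb per line) with paired 150 base reads. Include the wheat parent and intact addition line, and sequence your actual donor at 5 to 10× for marker design. Budget roughly $4,000 for sequencing, $1,200 for markers and $800 for analysis help, but get a quote now and ask whether a purchase order meets the June deadline. Use the seed lots from the zinc trials, since stocks may have changed since banding.

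Have the core map reads to wheat and the draft combined, and return variants and uniquely mapped counts per 1 Mb bin. Your student can do the rest in R. A different accession is fine for this, though fragmented scaffolds will need ordering against wheat. Have her order the lines by the bins they retain, since banding can misorder breakpoints and miss a small reattached distal fragment. Call a bin proximal to a breakpoint only if lines broken farther out also carry it.

Compare zinc with segment retention, allowing for season, grain weight and yield, since poor seed set concentrates zinc. Test about ten assays to get three good ones, checking them on the breeders' own parents.

If the quote is too high, use genotyping by sequencing. If nobody can process reads, 40 to 60 donor-specific PCR markers will give a coarser but usable map.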